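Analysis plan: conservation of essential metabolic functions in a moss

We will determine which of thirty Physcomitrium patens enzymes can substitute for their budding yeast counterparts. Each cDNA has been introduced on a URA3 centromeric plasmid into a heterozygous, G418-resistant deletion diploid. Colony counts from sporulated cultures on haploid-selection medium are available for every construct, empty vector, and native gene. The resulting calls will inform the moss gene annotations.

Plate counts alone will support no negative call, because they may miss roughly a third of rescue. Every negative or ambiguous construct will undergo tetrad dissection with both controls, regardless of native-control plating results. After a week on nonselective medium, recurring G418-resistant, Ura+, 5-FOA-sensitive spores will establish complementation, including small or third survivors. A negative requires none despite about fifteen plasmid-bearing wild-type spores, with native rescue and no surviving vector-only deletion spores. Because evidence for the miss rate is limited and varies among laboratories, we will check it by tabulating both assays separately.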